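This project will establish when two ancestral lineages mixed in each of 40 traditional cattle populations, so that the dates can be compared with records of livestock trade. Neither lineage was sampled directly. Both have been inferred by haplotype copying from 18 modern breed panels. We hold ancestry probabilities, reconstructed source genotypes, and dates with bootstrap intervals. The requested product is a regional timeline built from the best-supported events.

A timeline selected on high source Fst and narrow intervals could give pride of place to wrong dates. The model separates lineages through the breed panels, so divergent lineages can remain poorly resolved when each breed is similarly related to both. Bootstrapping does not reveal that bias.

We will therefore screen panel contrast before interpreting any date. After setting aside fits with a nearly empty minor source, we will estimate Weir–Cockerham Fst between each lineage and breed, using per-site sample counts and a ratio of sums. Calling a breed's two values A and B, we will calculate Rst as the mean over breeds of (A − B)² / [0.5 × (A + B)].

Populations will be ranked by Rst without a fixed threshold. For the lowest, we will check whether both lineages share their closest breed and obtain dates by an independent method, watching for copying dates that are too young. Conflicting events will be marked unresolved.

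Rst is only a modest guide, and evidence linking it to dating errors is thin. We will test that link using simulated events of known age, with the true sources removed from the donors.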